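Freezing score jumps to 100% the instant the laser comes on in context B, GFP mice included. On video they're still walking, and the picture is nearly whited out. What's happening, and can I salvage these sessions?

Laser light is saturating the camera, so the software sees no pixel changes and scores freezing. Since you can still see them walking, the sessions are probably salvageable.

1. Discard the automated laser-on scores and rescore by hand, blind to group. Score laser-off periods the same way so they are comparable.
2. Adjust contrast if it helps, but treat stretches where the mouse is invisible as missing, since saturated pixels cannot be recovered. If too much is lost, retest, allowing for extinction.
3. Before running again, cover the ferrule junction with black heat-shrink, lock the exposure and fit a filter that blocks your laser wavelength (an infrared-pass filter if you use infrared illumination). Shielding also keeps the light from becoming a cue.

Check the fix in context B with a moving object and the laser on.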